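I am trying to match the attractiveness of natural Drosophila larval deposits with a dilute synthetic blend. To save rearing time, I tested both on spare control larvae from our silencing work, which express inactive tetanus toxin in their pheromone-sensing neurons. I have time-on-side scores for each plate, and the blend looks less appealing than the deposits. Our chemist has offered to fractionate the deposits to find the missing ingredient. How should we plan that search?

Your test larvae express inactive toxin in the very neurons that detect the blend. That can weaken attraction to dilute synthetic pheromones while still allowing attraction to natural deposits. You could therefore see this gap with no ingredient missing, and your scores do not yet show that the blend is weak.

Before fractionating anything, breed background-matched larvae that express neither toxin, using UAS-TNT and the driver's empty landing site. Run a dilution series of the blend on them. Do not simply raise the dose, since very high doses can make neutral compounds attractive.

Next, test the chosen dose and the deposits on these larvae, your inactive-toxin larvae and driver-only larvae, side by side. Score each plate as (stimulus time − control time)/total time. For each stimulus separately, estimate the non-expressing mean minus the inactive-toxin mean with a confidence interval, because impairment is not inevitable.

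Base the chemistry decision on deposits minus blend in the non-expressing larvae. A substantial gap there supports a search. A small gap with a narrow interval removes your reason for one.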